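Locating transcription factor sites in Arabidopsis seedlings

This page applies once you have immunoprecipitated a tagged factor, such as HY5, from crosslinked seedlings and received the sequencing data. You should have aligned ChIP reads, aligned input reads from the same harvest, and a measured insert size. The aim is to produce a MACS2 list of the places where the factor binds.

1. Set `--nomodel --extsize` to the insert size, because automatic estimates can mislead.
2. Call at `-q 0.05` with and without input. An input that underestimates ChIP background can multiply calls severalfold.
3. Inspect input-dependent peaks separately, since strong peaks mask noise. Compare summits with flanks, and motif frequency with matched random regions.
4. If they are mostly flat and motif-poor, use the no-control list, dropping sites with obvious input pileups. Otherwise keep the input, since the evidence for omitting controls is thin.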